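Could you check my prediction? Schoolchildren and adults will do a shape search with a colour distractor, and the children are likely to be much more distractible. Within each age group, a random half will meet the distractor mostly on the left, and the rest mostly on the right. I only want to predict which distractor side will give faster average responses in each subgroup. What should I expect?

Your groups differ in a trait that feeds the score, and that misleads whenever a bigger score is read as more ability. People who are captured more strongly have more to suppress. Relating suppression to age would therefore call for adjustment using distractor-absent trials, and for reliability estimates without bivariate outliers.

You are asking only about direction, however. Stronger capture may well enlarge the children's advantage, but it cannot move that advantage to the untrained side. Expect faster responses with left distractors after left training, and with right distractors after right training. Go ahead and compare the ordinary subgroup means.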